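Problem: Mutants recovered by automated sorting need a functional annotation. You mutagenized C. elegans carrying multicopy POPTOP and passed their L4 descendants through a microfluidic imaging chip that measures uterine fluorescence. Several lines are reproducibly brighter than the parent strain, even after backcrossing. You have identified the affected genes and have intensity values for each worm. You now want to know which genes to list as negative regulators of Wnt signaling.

Cause: Sorting for brightness can recover mutations in activators too. In the L4 gonad, POPTOP can rise when POP-1 accumulates in nuclei, and loss of the activator LIT-1 brightens it two- to threefold. The chip cannot distinguish failed POP-1 export from stronger signaling.

Remedy: Work through these steps, giving most weight to steps 4 and 5.

1. Run calibration animals through the chip. Expect sys-1 RNAi to dim the signal about tenfold, and a temperature-sensitive lit-1 mutant shifted for the last day to brighten it. Reports from different labs are mixed, so confirm both yourself. Repeat if you change tissue, stage, or shift timing.
2. Subtract background and divide by the matched parental value. Set cutoffs from parental variation, since the baseline is faint and noisy. Label lines only as brighter or dimmer.
3. Reduce pop-1 or sys-1 in each bright line. The increase should vanish, though this does not show that natural targets behave similarly. For double RNAi, put both fragments in one vector.
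4. Cross in GFP::POP-1 and, separately, LIT-1::GFP, and image the uterus. Increased nuclear POP-1 with decreased LIT-1 suggests defective export. Whole-worm blots can miss this.
5. Count seam cells. Normal animals have 16 per side, fewer suggests the unsignaled anterior fate, and about 35–45 is typical of lost POP-1 repression. If confirming by RNAi, treat mothers and weaken the dose for essential genes.
6. In seam sisters, divide posterior nuclear GFP::POP-1 by anterior. About 0.75 is normal, while values near 1 indicate lost asymmetry.
7. Annotate from fate and localization together. If a bright mutant has excess nuclear POP-1 and too few seam cells, the gene probably restrains POP-1 and may promote signaling. Leave unsupported lines unassigned.

Cautions: Seam evidence is indirect, and either too little or too much LIT-1 lowers the count. The association between POP-1 and brightness is correlative, and increased SYS-1 remains possible.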